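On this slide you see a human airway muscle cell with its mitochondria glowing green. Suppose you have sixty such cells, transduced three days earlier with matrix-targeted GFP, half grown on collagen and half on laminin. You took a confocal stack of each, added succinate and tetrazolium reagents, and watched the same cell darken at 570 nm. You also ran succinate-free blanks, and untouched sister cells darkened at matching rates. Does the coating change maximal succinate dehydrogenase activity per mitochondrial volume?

Whenever a cell is imaged first and assayed second, ask what made it glow. Had that green come from MitoTracker Green, we would hesitate, because ordinary loading with that dye can suppress this enzyme's measured activity however well you wash. But our green is a protein delivered to the matrix, and the untouched sisters give the same rates. So we take the data as they stand and do the usual arithmetic.

Start with the stack. Mitochondrial volume over cell volume gives you volume density. Now take the darkening outside the nucleus, fit a line over the straight stretch, and take away the blank's slope. Multiply the extinction coefficient, 26,478 per molar per centimetre, by your path length in centimetres, and divide your net slope by that product. The path length here is the optical slice thickness, provided optical density scales with it on your instrument.

Finally, divide each cell's rate by its own volume density, and compare collagen with laminin. Both groups carry the same label, so their volumes are on the same footing, and that comparison answers our question.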